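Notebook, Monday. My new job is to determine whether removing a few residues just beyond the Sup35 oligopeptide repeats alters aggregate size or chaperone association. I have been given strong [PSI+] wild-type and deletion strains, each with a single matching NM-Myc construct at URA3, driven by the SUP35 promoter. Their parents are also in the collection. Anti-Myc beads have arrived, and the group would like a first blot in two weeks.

The parents are the strains I need first. NM-Myc looks harmless because its copy number, promoter and mutation are all sensible, yet such a fragment can still cancel a size shift. Repeating the blot would only repeat the false negative. The fragment might recruit chaperones more readily and offset poor fragmentation, though that is unproven.

So I will confirm that the parents lack any tracer and contain equal amounts of Sup35, then compare them by SDD-AGE with a Sup35 antibody. My claim about the deletion will rest on those lanes.

For the beads, I will make full-length copies of each allele with Myc between M and C. The new strains go on a gel beside the parents, and I will use them only if any shift keeps its direction and roughly its magnitude. Should I have only NM-Myc data by the deadline, overlapping smears get reported as no detectable difference with that fragment present, leaving the deletion's effect open.

Binding needs a correction for unaggregated protein. I will heat samples in SDS and divide the signal entering a polyacrylamide gel after 53°C by that after 100°C to get the soluble fraction, s. Binding with the validated tag is then co-captured chaperone / [captured Sup35 × (1 − s)].

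A faint or missing shift calls for independent evidence from the parents. I will deplete seeds with 3 mM guanidine hydrochloride for about 12 hours, stop short of curing, wash, and count seeds as they return. If conversion is unaltered, a slower return, bigger aggregates and extra soluble protein point to defective fragmentation. Counts from untreated cultures could miss it, while weakened Hsp104 could amplify it.

I should not assume something is hidden. The evidence for masking covers one deletion, one prion variant and one background, and my untagged pair may turn out identical.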